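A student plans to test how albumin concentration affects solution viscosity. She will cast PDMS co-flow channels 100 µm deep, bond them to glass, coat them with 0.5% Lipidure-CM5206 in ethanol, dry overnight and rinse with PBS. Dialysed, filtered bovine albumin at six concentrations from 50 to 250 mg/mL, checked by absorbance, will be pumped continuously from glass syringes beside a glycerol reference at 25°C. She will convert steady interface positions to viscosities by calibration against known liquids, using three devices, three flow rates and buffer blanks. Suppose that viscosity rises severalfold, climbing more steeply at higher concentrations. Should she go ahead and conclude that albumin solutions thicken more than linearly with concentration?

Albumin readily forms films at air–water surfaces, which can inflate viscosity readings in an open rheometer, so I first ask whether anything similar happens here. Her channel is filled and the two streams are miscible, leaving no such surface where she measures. Her coating is untested, so how much harm could fully sticky walls do? A monolayer of about 5 mg/m² on surfaces 100 µm apart removes roughly 0.1 mg/mL from the first filling. That could exhaust a dilute sample, but it is only 0.2% of her lowest concentration, and continuous pumping replaces it. A layer about 10 nm thick would not measurably narrow the channel either. Even complete failure of the coating would leave the trend intact.

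Her three flow rates should expose interfacial mixing or bulging, and calibration accounts for geometry. Crowding at up to 250 mg/mL also makes upward curvature physically reasonable.

She can go ahead unchanged and, with that result, conclude that albumin solutions thicken more than linearly over this range, in her buffer at 25°C.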